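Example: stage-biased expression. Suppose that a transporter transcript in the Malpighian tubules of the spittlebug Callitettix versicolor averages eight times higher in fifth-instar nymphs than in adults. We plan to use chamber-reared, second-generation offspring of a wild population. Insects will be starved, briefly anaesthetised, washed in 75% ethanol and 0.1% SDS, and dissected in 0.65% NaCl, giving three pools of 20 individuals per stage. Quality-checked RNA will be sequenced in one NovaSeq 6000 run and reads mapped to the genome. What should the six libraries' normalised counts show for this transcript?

I first wonder whether the particular insects sampled could outweigh their stage. Offspring of a wild population will still vary genetically, and a pool can be skewed by a few large or recently moulted animals. But if individuals varied with a coefficient of variation of 100%, twenty similar contributions would bring that down to roughly 22% per pool and 13% per stage mean. Erasing an eightfold difference would take extreme outliers recurring across pools, which is unlikely with common rearing and handling.

Then I ask what the normalisation assumes. The usual methods were built for samples of broadly similar composition. Scaling by total reads needs there to be no dominant transcripts peculiar to one group, while median-of-ratios and TMM need a reasonably stable core of genes. Spittlebug nymphs use part of their tubules to secrete foam components, so abundant secretory transcripts could strain the first assumption. If these took half the nymphal reads and almost none in adults, eightfold relative to ordinary genes would look like fourfold in counts per million. They would need nearly 90% of the reads to erase it. The tubules remain excretory epithelia at both stages, however, so I expect thousands of shared genes to anchor a composition-aware normalisation. The ethanol and SDS washes act briefly on the outside of the insect and should matter little.

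I therefore expect the three nymph libraries to cluster at about eight times the normalised counts of the three adult libraries, a log2 fold change near 3. For illustration, adult counts around 500 would correspond to nymph counts around 4,000, with scatter of roughly tens of percent within each stage and no overlap, provided the transcript is reasonably well expressed. I would use DESeq2 size factors or TMM and read the result as nymph-biased expression.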